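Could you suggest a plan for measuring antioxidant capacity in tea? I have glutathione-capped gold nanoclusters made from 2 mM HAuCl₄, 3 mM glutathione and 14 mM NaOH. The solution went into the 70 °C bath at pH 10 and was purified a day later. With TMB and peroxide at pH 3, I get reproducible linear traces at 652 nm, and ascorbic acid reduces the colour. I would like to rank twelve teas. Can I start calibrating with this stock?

Yes, keep this stock and go straight to a standard calibration. I would suggest a new synthesis if the gold and glutathione had been heated at their natural pH of about 2, because that produces a far slower catalyst. Yours entered the bath at pH 10, so that loss has been avoided, and your acidic readout is also appropriate.

1. Fix the cluster, TMB and peroxide concentrations, and pick a reading time within the linear part of the antioxidant-free trace.
2. Run a zero and at least five fresh ascorbic acid standards in triplicate. Plot the decrease in absorbance against concentration.
3. Brew all twelve teas with the same leaf mass, water volume, temperature and time, then dilute them into the linear range.
4. Include a cluster-free well for each tea to correct for its colour and any uncatalysed reaction.
5. Spike a few samples with ascorbic acid to check recovery.

Convert each corrected decrease using the standard line, multiply by the dilution factor, and rank the teas in ascorbic acid equivalents per gram of leaf.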